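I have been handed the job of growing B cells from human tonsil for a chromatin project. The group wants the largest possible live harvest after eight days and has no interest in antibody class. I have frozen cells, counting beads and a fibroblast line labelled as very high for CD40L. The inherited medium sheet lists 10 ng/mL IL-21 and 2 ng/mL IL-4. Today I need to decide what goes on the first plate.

Above all, I must include wells with no IL-4, and make IL-21 alone my default. Blood B cells on CD40L with IL-21 can survive and expand less well when given IL-4, especially on strong feeders like mine. Merely halving the dose could hide this, because 1 ng/mL can still hurt. Nobody needs IgE here.

I cannot assume that tonsil behaves like blood, so I will run the inherited recipe alongside for several donors. Bead-based live counts and viability on day eight will decide which medium I keep.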